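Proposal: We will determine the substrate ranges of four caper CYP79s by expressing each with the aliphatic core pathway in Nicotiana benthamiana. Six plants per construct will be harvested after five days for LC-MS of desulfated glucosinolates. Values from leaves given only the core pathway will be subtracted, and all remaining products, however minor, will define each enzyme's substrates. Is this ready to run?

Review: The correction is measured in living tissue without the enzyme, then applied to tissue with it. Whenever a treatment can disturb the process that generates the background, such a correction may remove something that is no longer there.

Your control leaves will make around 1 nmol/g of benzyl glucosinolate, and perhaps some 2-methylpropyl glucosinolate. Limited evidence shows that these can vanish when a strong CYP79 is present, possibly through competition. A caper enzyme could therefore make 1 nmol/g itself, score zero, and lose phenylalanine from its list.

Please revise before starting. Keep the no-CYP79 control and add active enzymes of different specificity: CYP79D2 to test the benzyl background, and CYP79A2 for 2-methylpropyl. Hold downstream genes and each strain's dose constant, and report unsubtracted values beside the controls and detection limits. Don't subtract the new controls either, since weak candidates may suppress less. A significant excess over the no-CYP79 level supports substrate use, while an equal signal remains unresolved. Finally, the profile depends on the accompanying pathway, so repeat with the aromatic core set before ranking or excluding any amino acid.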